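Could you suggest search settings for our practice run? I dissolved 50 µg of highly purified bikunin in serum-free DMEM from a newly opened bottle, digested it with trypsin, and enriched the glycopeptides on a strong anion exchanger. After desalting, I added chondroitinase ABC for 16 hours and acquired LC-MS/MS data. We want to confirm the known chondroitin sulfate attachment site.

Search for the usual unsaturated hexasaccharide on serine, adding 993.2809 Da, with optional sulfates (79.9568 Da each) and sialic acid (291.0954 Da). Then confirm the peptide and glycan fragments in the matching spectra.

When medium has been conditioned by cells, their nucleic acids co-purify on anion exchange and can inhibit chondroitinase enough to leave mainly octasaccharides. Such samples need a nuclease first, or a search for longer remnants. Your purified protein went into fresh medium that never touched cells, so that source of inhibitor is absent. Proceed with your standard workflow.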